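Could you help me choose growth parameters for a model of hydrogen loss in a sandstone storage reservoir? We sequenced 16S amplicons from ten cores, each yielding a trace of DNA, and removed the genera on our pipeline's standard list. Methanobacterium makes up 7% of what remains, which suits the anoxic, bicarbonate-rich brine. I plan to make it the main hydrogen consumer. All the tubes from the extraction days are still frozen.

First establish that Methanobacterium came from the reservoir. Methanogens occur in extraction blanks, and contaminant lists built from bacterial surveys miss them, however well the brine fits.

Sequence any saved blanks and drilling fluid with your sample primers, even if no band appears. Compare exact variants before filtering. If yours recur in cores and are absent from controls, model them as probable residents. If controls carry comparable amounts, check for spillover from samples. While their origin remains uncertain, run the model both with and without methanogenesis, and report both forecasts.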